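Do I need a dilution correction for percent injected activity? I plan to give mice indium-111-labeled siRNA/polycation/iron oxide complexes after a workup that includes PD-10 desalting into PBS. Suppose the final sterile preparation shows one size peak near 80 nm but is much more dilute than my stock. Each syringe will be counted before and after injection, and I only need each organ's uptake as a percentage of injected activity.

No correction is needed. Dilution matters when you dose by mass. PEG-coated iron oxide complexes labeled with nonradioactive indium leave a PD-10 in PBS with micron-scale aggregates, so the pool is filtered at 0.22 µm and doses are calculated from the filtrate's measured concentration. Your syringe counts, however, measure the injected activity directly, after all dilution and filter losses have occurred. With counts on a common calibration and decay-corrected to the same time, subtract the residual syringe activity from the initial activity. Divide each organ's activity by that difference and multiply by 100.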